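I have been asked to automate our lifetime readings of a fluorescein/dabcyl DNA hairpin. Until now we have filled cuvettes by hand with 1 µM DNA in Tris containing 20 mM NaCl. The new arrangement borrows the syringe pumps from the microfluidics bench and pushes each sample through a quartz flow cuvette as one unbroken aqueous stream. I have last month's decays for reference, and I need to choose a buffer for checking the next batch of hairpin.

Does 20 mM NaCl give me any reason to hesitate? It would if I were making droplets in perfluorodecalin/perfluorooctanol. There, low salt can distort a hairpin's decay even when salt makes no difference in a cuvette, and I would start at 150 mM. But that trouble is tied to the boundary between water and oil, and my sample is a continuous aqueous solution in quartz, just as before. I will keep the existing buffer, record the instrument response for the new cell, and compare the fitted decays with last month's as usual.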